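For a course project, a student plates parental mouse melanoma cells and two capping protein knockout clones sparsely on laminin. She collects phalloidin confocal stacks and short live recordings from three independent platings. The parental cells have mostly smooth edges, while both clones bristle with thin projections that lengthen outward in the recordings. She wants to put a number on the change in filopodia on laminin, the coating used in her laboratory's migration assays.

**1. Does she need any further plating conditions before she can answer her question?**

She does not. Extra surfaces are needed when strong adhesion might be concealing filopodia. The typical warning is a capping protein knockout fibroblast on fibronectin with dense stress fibers, enlarged focal adhesions and no more filopodia than its parent. Such cells must be examined on bare glass or poly-L-lysine before anyone accepts a negative result. Her clones already bristle with growing projections on the surface she cares about. The phenotype is in plain view, so the standard comparison on one coating is appropriate.

**2. How should she turn the images into a result?**

She should first check the stacks for saturation, because knockouts can hold several times more filamentous actin than their parents. Next, she should code the filenames and project each stack so that raised filopodia are included. She should select isolated, intact cells by a rule set in advance and apply one definition of a filopodium throughout. Her recordings help here, since outward growth distinguishes filopodia from fibers left by a retreating edge.

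For every cell, she then counts filopodia and measures each from the cell edge to its tip. She averages number and length for each line within each plating. Finally, she calculates the effect as the knockout mean minus the parental mean, separately for each clone, and reports its average and uncertainty with platings as the replicates.

**3. What may she conclude if the measurements bear out what she sees?**

She may conclude that removing capping protein increases filopodia in this melanoma line on laminin, by the amount she measured. Agreement between independent clones makes a quirk of one clone unlikely. The substrate belongs in that statement, because the size of the effect may differ on other coatings or in other cells. Her claim does not extend to those, so the existing experiment is sufficient.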